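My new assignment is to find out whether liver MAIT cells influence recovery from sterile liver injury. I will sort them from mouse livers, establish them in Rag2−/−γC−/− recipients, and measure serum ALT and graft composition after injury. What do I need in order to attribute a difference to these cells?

I can't rely on sort purity. With lung-derived grafts, stray conventional T cells approach a tenth within two weeks. Brief, early anti-CD4 plus anti-CD8 makes them undetectable, yet CD4+, CD8+ and double-negative MAIT cells remain, with overall frequency little changed. My liver cells need their own check. I'll pilot 0.1 mg of each intraperitoneally on days 2 and 5, comparing two-week purity and absolute subset counts with untreated recipients of the same sort. If those hold up, I'll use treated grafts, include antibody-only controls, and analyse all three subsets.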